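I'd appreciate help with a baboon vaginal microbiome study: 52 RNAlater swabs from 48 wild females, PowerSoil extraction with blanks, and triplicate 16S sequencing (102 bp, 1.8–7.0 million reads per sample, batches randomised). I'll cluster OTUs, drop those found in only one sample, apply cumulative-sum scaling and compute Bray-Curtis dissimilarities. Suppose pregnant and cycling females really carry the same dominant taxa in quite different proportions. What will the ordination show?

The roughly fourfold range in sequencing depth stands out, because deeper libraries pick up more rare OTUs, and Bray-Curtis on raw counts responds to library size. To obscure your result, though, depth would have to produce differences comparable to the shift in dominant taxa, or track reproductive state. Even your shallowest sample has 1.8 million reads, so a taxon at 1% is represented by about 18,000 reads and is measured very precisely. Cumulative-sum scaling adjusts for library size, dropping single-sample OTUs trims the sparse tail, and randomised batches make a systematic link with pregnancy unlikely. Depth should therefore be a minor influence.

You should see pregnant and cycling females separate, probably along one of the first principal coordinates. Bray-Curtis compares abundances, so two communities can be far apart while sharing every taxon. As an illustration, samples with two taxa at 70:30 and 20:80 have a dissimilarity of 0.5 on proportions, despite identical membership. Your scaled values will give different numbers, but the contrast will remain, and the shared dominant OTUs should be the ones associated with the separating axis.

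How cleanly the groups divide will depend on variation among females within each state, so expect displaced clouds, possibly with some overlap. PERMANOVA on the dissimilarities, using one swab per female or accounting for the few repeats, will quantify how much of the variation reproductive state explains.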